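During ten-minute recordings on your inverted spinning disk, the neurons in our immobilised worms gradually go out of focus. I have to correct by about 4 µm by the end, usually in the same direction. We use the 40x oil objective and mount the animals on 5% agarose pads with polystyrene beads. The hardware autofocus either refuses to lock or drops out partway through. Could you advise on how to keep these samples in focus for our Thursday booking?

The likeliest cause is the pad drying and shrinking, which moves the worm and can flex the coverslip. For Thursday, make fresh pads, seal the coverslip edges with VALAP and let each slide settle on the stage for five to ten minutes. Keep the pad small, with air around it inside the seal, to limit hypoxia.

Thermal drift is next, so switch on at least an hour early and keep the oil and slides at room temperature. Also clip the slide firmly, with no sealant resting on the holder. To tell these apart, record beads dried onto a coverslip for ten minutes. If they stay sharp, blame the pad. If they drift, look to the temperature or holder.

The autofocus needs a clean reflection from the boundary between glass and water, which beads, air pockets and the worm can all disturb. Use a #1.5 coverslip, bubble-free oil and only about 0.5 µl of 0.1 µm beads. Try locking with the worm slightly off centre, then use the offset to reach the neurons.

If it still drops out, turn it off and take a 10 to 12 µm stack in 1 µm steps, with extra room in the direction of drift. For fast single-plane imaging, refocus between two-minute blocks, ideally with a red reference fluorophore to help correct the remaining intensity changes.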